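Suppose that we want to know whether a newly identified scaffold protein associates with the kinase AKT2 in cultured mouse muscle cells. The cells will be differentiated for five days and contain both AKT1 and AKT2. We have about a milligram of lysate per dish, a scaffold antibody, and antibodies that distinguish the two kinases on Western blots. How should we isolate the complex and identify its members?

Whatever we choose must separate close relatives in their native state, and our evidence of selectivity comes from another setting. An identifier is exclusive only among the things, and under the conditions, against which it was tried. Neurofilament-M traditionally marks retinal ganglion cells, yet in the early chick retina the precursors of other neurons briefly make it too, and inflate the count.

Here the uninvited member would be folded AKT1. Should the AKT2 antibody capture it, its partners would be recorded as AKT2's, while control IgG stayed blank. We cannot know beforehand whether this antibody does so. The precedent is narrow but real: an anti-PKM2 that looks selective on blots can bring down PKM1 and IP3 receptors from PKM2-knockout cells.

We should therefore precipitate with anti-AKT2 but establish what it catches. Probe input, IgG and IP lanes for the scaffold and both kinases, using duplicate membranes because the kinases migrate together. Then repeat identically in AKT2-knockout lysate, comparing AKT1 levels in the two inputs. If scaffold and AKT1 remain in the knockout input but are missing from its precipitate, scaffold recovery depends on AKT2. If both exceed IgG, withhold the assignment, and pull down each kinase separately through a tag at comparable expression.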